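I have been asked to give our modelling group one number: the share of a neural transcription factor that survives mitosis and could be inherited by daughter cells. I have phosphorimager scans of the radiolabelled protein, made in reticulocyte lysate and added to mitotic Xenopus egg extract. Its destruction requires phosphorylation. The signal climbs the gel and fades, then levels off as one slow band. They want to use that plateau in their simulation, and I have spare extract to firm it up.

Most people would fit a decay with a plateau and hand over the result. But my plateau may partly reflect how I made the protein. Lysate kinases can phosphorylate it during translation. If intermediate phosphorylation triggers destruction and hyperphosphorylation protects, that head start lets extra molecules escape, and the simulation would inherit too much protein. The evidence for this comes from a single muscle transcription factor, so I need to measure the bias in ours.

1. While a new translation runs, I will equilibrate desalting spin columns (about 6 kDa cutoff) in 20 mM Tris-HCl, pH 7.5.
2. I will split the reaction three ways. One portion stays untreated, one gets plain beads, and one gets alkaline phosphatase on agarose beads, titrated until the protein collapses to its fastest band. Bead incubations last 30 minutes at 37°C. Soluble enzyme would carry over and disturb the extract.
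3. Each portion goes through a column to remove beads and free radioactive methionine. Lysate kinases remain, so I will keep the lysate fraction constant.
4. I will add 2 µL of each, with similar radioactivity, to 18 µL of the same extract at 25°C and take 2 µL samples from zero to about an hour, including interphase and proteasome-inhibited controls.
5. I will run the inputs side by side and confirm the shifts with lambda phosphatase on immunoprecipitated protein.
6. The fraction remaining is the sum of all phosphorylated and unphosphorylated bands divided by that sum at time zero. I will repeat across extracts, holding lysate lot, calcium and EGTA constant.

The final levels matter most. If treated protein reaches the top band later and leaves less behind, the old plateau was inflated, and I will supply the treated value with its spread. If the preparations agree, I can drop the treatment. Either way, I must tell the modellers that this number describes extract and does not establish survival in cells.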